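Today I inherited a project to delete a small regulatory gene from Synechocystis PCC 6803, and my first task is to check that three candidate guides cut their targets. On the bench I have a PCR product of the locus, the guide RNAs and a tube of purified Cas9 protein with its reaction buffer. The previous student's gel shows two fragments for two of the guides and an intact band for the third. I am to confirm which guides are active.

These bands arise when guide-loaded Cas9 cleaves naked DNA in a tube. Expression becomes a worry inside Synechocystis, where leak kills transformants and too little induced enzyme leaves some of the roughly twenty chromosome copies unedited. That calls for a strong promoter with a tight switch. My Cas9 is purified, however, so I set its dose with a pipette and nothing has to survive. I will repeat the standard digest with excess enzyme and a no-guide control, then read fragments of the predicted sizes as evidence of activity in vitro.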